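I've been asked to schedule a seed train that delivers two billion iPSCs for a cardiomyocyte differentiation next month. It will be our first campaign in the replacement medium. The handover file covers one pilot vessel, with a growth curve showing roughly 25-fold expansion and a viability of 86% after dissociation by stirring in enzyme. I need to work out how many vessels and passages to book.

I can't simply compound that growth, because only recovered cells seed the next vessel. After a medium change, stirred dissociation can lose one to two thirds of them while viability looks normal. First I'll count a gently digested pre-harvest sample from a spare vessel, then calculate recovery as harvested cells / (pre-harvest density × culture volume). My planning multiplier is growth times recovery, and it must hold for three serial passages, since growth can fade too. If equal enzyme time yields far more cells unstirred, I'll try slower stirring before shorter digestion. Shear would be my leading suspect, though an unconfirmed one.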